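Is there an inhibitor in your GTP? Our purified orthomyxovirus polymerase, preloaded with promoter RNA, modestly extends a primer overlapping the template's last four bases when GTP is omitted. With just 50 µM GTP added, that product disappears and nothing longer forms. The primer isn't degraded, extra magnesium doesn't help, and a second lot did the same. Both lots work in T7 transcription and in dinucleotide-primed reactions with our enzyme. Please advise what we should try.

An inhibitor is very unlikely, since both lots support T7 and your own enzyme. More probably, your primer overlaps too far and GTP itself outcompetes it. When a polymerase holds the template end rigidly, a primer pairing beyond the base in the incoming nucleotide (+1) site seats poorly. If that base is C, GTP can probably take the site and exclude the primer.

Try overlaps of two and three bases, keeping the rest of the primer constant, and test each without GTP and with all four NTPs. The +1 base is typically the second or third from the 3′ end, depending on the enzyme, so choose the primer whose product lengthens with GTP.

GTP could also allow de novo initiation, whose unlabelled products occupy the template. To check, run reactions with and without primer and GTP, using an alpha-32P NTP, ideally ATP with cold ATP near 10 µM. Look for GTP-dependent, primer-independent products on a 20 to 25% denaturing gel, keeping dinucleotides on the gel. Finding none still fits direct competition, which needs no synthesis.

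To keep your current primer, incubate it with the loaded enzyme and the GTP-free mix for 10 to 15 minutes, then add GTP. If the short product chases upward, the block is at initiation and you have a working protocol. Also try GTP at 0.5, 2 and 10 µM, and five to ten times more primer, since initiation generally needs more nucleotide than elongation does.

If these fail, try a capped primer if your enzyme uses one. Your dinucleotide-primed reaction is a dependable fallback, and a third lot of GTP is unlikely to change anything.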